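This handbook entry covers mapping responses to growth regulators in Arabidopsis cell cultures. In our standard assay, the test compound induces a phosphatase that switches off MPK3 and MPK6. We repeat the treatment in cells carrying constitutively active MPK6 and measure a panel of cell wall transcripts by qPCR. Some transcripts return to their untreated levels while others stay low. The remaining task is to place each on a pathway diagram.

1. Leave unrescued transcripts unassigned, because MPK3 is still inhibited and may control them.
2. Silence each kinase separately, confirming that the other is spared, to reveal which transcripts follow which. Silence both if neither matters alone, since they may be redundant.
3. Silence the phosphatase during treatment. A weaker response places a transcript downstream, although the phosphatase may have other targets.
4. If MPK3 is implicated, supply it in active form during treatment to test mediation.
5. Favor another pathway if verified loss of both kinases leaves the transcript unchanged, or restoring both fails.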